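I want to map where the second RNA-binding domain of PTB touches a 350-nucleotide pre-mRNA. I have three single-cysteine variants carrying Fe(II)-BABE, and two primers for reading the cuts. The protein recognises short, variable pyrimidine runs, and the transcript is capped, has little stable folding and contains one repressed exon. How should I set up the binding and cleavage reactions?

Start from the fact that your protein accepts many sequences and your target leaves most of its length exposed. Whenever such a binder has a long molecule to itself, numerous weak sites can together capture a good deal of it, and any label it carries reports from all of them.

Here, stray pyrimidine patches would attract PTB and its iron. In buffer alone, scattered cutting could obscure the contacts around your exon.

Try including dilute nuclear extract. Although it brings radical scavengers, it can make cleavage clearer, probably because its own proteins take up the weak sites. The evidence is narrow, so treat these amounts as starting points.

Combine 0.1 µM heated and snap-cooled RNA with 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate in binding buffer. Add conjugate at 0.9 and 1.2 µM in separate tubes. After 30–45 minutes at 30°C, chill, then cleave on ice for 10 minutes with 5 mM fresh ascorbic acid and 0.025% peroxide. Run the series without extract too, and keep whichever condition gives the highest reproducible band ratios over a matching mock-conjugated cysteine-free control.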